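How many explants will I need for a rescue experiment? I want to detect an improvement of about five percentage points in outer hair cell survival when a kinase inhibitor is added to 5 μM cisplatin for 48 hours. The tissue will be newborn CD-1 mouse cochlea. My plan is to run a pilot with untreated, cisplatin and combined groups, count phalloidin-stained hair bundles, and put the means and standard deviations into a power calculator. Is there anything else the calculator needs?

**Best answer:** It needs pilot numbers for the right endpoint. With this tissue and exposure, somewhat under a tenth of outer hair cells keep a bundle yet have no detectable body. Counting them as intact could hide or mimic a five-point rescue if their frequency differs between groups.

Fix and permeabilize the pilot explants. Stain with 1:1000 TRITC phalloidin for bundles, and 1:1000 rabbit anti-myosin VIIa followed by 1:500 Alexa Fluor 488 anti-rabbit for bodies. In every group, count cells having both, over equal lengths at matched positions. Express the counts as percentages of the untreated mean, and give the calculator their standard deviation between explants and your five-point target.

**Follow-up:** Why would the body go missing, and would the reason change your advice?

**Reply:** Probably the body is lost and the bundle stays behind, though some bodies might just shrink, move or stop staining. Either way, a bundle can't vouch for an intact cell. The reason does affect whether you can call it dead, so include a nuclear dye, and try another body marker wherever a healthy nucleus sits under a lone bundle, above the supporting cells. Size the experiment on cells with both structures.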